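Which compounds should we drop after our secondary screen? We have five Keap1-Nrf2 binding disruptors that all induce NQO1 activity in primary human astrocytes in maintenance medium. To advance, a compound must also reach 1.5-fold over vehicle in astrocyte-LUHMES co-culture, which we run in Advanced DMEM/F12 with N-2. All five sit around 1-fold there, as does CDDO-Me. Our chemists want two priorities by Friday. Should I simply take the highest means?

Don't drop any yet, because you would probably be ranking noise. Advanced DMEM/F12-based medium can elevate Nrf2 in untreated human astrocytes, even with no neurons, cAMP or GDNF present. Good Keap1-directed compounds can then score about 1-fold in co-culture, and your inactive reference fits that explanation.

Before repeating the screen or stripping out supplements, try another base, with Neurobasal/B-27 first. Run astrocytes alone at screening density and timing in that candidate, your screening medium and maintenance medium. Measure NQO1 in its linear range after about 30 hours of vehicle or 10 nM CDDO-Me.

Divide each vehicle value by the maintenance vehicle value to get B. Under a fixed ceiling, the available fold induction is roughly the maintenance induction divided by B, which may make your cutoff unreachable. Check any elevated baseline with Nrf2 and non-targeting siRNAs.

Rerank in a medium where B is near 1 and CDDO-Me works. Neurobasal/B-27 has only limited monoculture support, with 20 mM added KCl, so first confirm that your neurons differentiate and the co-culture responds.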